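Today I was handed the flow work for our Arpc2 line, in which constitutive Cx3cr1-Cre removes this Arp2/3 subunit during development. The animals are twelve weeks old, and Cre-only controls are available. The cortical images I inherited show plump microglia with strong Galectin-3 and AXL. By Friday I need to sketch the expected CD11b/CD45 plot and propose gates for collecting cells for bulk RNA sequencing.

Microglia that develop without Arp2/3 can look thoroughly reactive yet stay CD45-low, with a subset losing much of its CD11b. These images therefore give me no grounds for drawing a cloud moving up and right. I will draw two in the CD45-low band, one beside the controls and one far dimmer for CD11b.

What does that mean for sorting? If I copy the control gate, I may throw away the most altered cells. I will take live CD45-positive singlets, remove anything bearing CD3, CD19, Ly6C or Ly6G, and look along the entire CD11b axis. I need a fluorescence-minus-one tube to find background. Requiring P2RY12 or TMEM119 would risk further losses, because they can fade too.

If there are two populations, I will collect both and record each animal's low/(low + high), plus CD45 and CD11b intensities per gate. One median would hide the split.

My sketch rests on thin evidence, and a small CD45 increase remains possible. To check for dissociation artifacts, I will validate IBA1 against PU.1 in sections of both genotypes, then count how many IBA1-positive cells retain CD11b.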